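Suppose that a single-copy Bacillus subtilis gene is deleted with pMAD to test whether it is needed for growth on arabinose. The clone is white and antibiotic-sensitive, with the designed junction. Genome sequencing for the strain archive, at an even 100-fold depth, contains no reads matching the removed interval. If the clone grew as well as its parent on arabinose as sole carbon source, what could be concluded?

An unchanged phenotype invites the question of whether the thing removed is really gone, since evidence from its original location cannot answer that. In pMAD deletions, some clones acquire the target at a second locus by an unexplained process. Junction and vector checks miss it, and an expressed copy could make a necessary gene look dispensable. Ordinarily, PCR within the deleted sequence is needed to exclude this.

That explanation requires the gene's DNA to remain somewhere in the cell. Whole-genome reads sample DNA regardless of position, so a relocated copy would still supply reads matching the interval. At this depth, finding none settles the matter, and an internal PCR would add nothing. The result can be read in the ordinary way: the gene is not required for growth on arabinose under the conditions tested.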